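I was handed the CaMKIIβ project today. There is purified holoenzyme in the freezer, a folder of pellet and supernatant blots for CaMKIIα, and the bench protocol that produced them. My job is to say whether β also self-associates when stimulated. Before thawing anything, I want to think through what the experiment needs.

A pellet band comes from whatever sediments fast enough to reach the bottom during the run. At 16,000 × g, α clusters get there, but most β clusters, probably smaller or looser, do not. I could mistake that for no clustering. So I'll pre-clear at 100,000 × g for 45 min, induce, and spin at 100,000 × g for 30 min, keeping both runs at 4 °C. Non-induced tubes will give me the background fraction pelleted. This force isn't a proven optimum, so I'll check that those tubes stay mostly soluble.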